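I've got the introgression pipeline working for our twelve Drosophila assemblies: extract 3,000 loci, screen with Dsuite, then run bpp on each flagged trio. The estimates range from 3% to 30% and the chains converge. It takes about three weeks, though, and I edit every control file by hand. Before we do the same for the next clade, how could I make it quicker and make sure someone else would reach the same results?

I'd put it in Snakemake, generating every control file from one template and a sample table, and fit fewer models.

- Use f-branch to collapse flagged trios into candidate events, since one ancestral event can flag many trios. Fit related events jointly, because separate trios can misassign donors.
- Run events and replicate chains as parallel jobs with checkpointing. Pilot on 300 to 500 loci, saving all 3,000 for final models.
- With one sequence per species, support for estimates like your 3% can depend on which species and events you include. Refit weak events with about five species and all twelve, with and without the major events, and call disagreements unresolved. Start the twelve-species runs first, on random halves of the loci to save time.
- Write down the species sets, locus filters, multiple-testing correction, priors and acceptance rules beforehand, such as two agreeing chains with ESS above 200. These choices are where analysts diverge.
- Fix seeds, pin software in a container and keep everything in Git.

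Before starting the next clade, have a colleague reproduce one Drosophila estimate using only the README.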